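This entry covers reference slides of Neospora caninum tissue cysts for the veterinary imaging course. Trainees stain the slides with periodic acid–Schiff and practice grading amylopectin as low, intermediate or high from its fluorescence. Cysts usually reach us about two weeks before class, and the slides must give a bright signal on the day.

Most people would reach for −20 °C methanol to preserve carbohydrate. However, fixing and storing that way dims Toxoplasma cysts, lowering their grades even though trends remain.

1. Immerse slides in 4% paraformaldehyde for 30 minutes, which fixes them without alcohol.
2. Refrigerate them in phosphate-buffered saline at 4 °C, because insoluble amylopectin does not leach as glycogen does.
3. Prepare the whole set alike, so that grades are comparable.
4. Check a two-week-old spare against fresh and methanol-treated slides, because the benefit in Neospora and the shelf life are unconfirmed.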